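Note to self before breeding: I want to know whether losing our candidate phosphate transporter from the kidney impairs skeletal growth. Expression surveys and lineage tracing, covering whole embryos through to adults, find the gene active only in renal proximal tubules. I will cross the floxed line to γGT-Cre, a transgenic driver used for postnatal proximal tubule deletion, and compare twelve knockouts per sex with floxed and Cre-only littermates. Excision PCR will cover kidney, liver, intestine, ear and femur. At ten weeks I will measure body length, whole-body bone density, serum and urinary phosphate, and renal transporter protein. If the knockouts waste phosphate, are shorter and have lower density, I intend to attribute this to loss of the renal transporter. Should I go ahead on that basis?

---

My attribution depends on the deletion mattering only in the kidney. A driver characterised for proximal tubule work need not be silent everywhere else, and a transgenic Cre could act in cartilage, gut or pituitary without anyone having looked. For a widely expressed gene, that could produce a short mouse for reasons unrelated to the kidney, and my five-tissue PCR could miss it.

But stray excision needs a functioning gene to remove. The expression surveys and lineage tracing run from whole embryos to adults and find activity only in proximal tubules. The tracing matters especially, because it should reveal even a brief embryonic period of expression in skeletal precursors. Deleting a silent gene elsewhere should do nothing. Even germline excision would remove the transporter from the same tissue, although earlier, and the PCR panel would reveal it.

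Could the transgene itself stunt growth, through its insertion site or Cre toxicity in the tubule? The Cre-only littermates would show that. Could the loxP sites weaken the gene? The floxed littermates carry them too, so a difference from both control groups points to excision.

Postnatal deletion might be late or incomplete, and other phosphate transporters might compensate. Those possibilities would make a negative result hard to interpret, but would not manufacture the positive result I am considering. Mice also do much of their growing after weaning, and I am measuring the remaining renal protein directly.

Smaller bones can read as less dense on a projected scan, so lower whole-body density would not by itself prove defective mineralisation. My question concerns skeletal growth, though, and body length addresses that separately. Likewise, the effect might pass through vitamin D, other hormones or general health, yet these would still be downstream of losing the renal transporter, which is all I intend to claim.

None of these alternatives survives as a serious rival, and I am confident in the design. I will breed as planned, and if the knockouts lose the protein, waste phosphate and fall below both control groups, I will make that attribution.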